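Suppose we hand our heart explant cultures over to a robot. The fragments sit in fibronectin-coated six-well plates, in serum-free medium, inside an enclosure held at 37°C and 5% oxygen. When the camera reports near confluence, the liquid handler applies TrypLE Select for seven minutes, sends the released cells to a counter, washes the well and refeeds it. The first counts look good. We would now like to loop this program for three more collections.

Before you loop it, think about the surface that the next cells will meet. Even that short digestion can leave it poorly adhesive, probably by removing the fibronectin. Washing cannot put protein back, and there is no serum to supply any. Cells may keep emerging, only to clump or crawl back into the tissue, while your camera waits for confluence.

So give the robot another instruction. After every collection and wash, it should cover the well and fragments with 10 µg/mL fibronectin in saline, wait 30 minutes at 37°C, and exchange that solution for complete medium. If the wait blocks the deck, have it refeed with medium containing 10 µg/mL fibronectin. Do not rely on matrix left by the previous cells.

The evidence here is limited, and the effect may vary between setups. Test yours by dividing tissue from several donors by mass among both treatments and plain refeeding. Compare viable cells per milligram and the ratio of second to first harvest. Without recoating, count only on the first collection.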